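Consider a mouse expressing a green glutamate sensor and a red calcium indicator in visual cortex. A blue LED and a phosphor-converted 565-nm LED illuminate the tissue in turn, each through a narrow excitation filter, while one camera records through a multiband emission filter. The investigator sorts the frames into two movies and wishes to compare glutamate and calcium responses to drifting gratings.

An LED's nominal wavelength does not describe its whole output. The 565-nm source has an additional peak near 425 nm that may pass its excitation filter, adding glutamate sensor fluorescence to the calcium movie and diluting its ΔF/F. Before interpreting that movie or using it for unmixing, place a 450-nm longpass in front of this source. The error has no established size, so measure a green-only preparation with and without the longpass. Signal loss exceeding the filter's normal attenuation demonstrates leakage, and affected data should be collected again.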